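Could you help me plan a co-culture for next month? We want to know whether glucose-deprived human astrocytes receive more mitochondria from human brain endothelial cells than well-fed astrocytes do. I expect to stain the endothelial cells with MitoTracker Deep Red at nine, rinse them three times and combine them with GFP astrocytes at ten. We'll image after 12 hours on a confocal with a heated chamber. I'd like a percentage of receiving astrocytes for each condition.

Far-red signal can reach an astrocyte in two ways. A labeled mitochondrion can arrive from a donor, or dye can arrive alone and label mitochondria that were already there. Brain endothelial cells pass on dye in this second way when washout is as brief as yours, so both percentages could come out too high. The main change is to stain a day earlier, which virtually removes passive staining in these cells while keeping donor mitochondria visible.

1. **Label on the preceding morning.** Cover the attached endothelial cells with complete growth medium containing MitoTracker Deep Red FM at 100 nM, and incubate for 20 minutes.
2. **Wash.** Use ample PBS, followed by five rounds of growth medium.
3. **Wait about 24 hours.** Keep the donors in growth medium with no dye. Protect this step if the schedule gets tight.
4. **Harvest.** Give them a PBS rinse, trypsinize and centrifuge, then resuspend and pellet them twice more.
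5. **Combine.** Count the donors and mix them in equal numbers with deprived or fed astrocytes.
6. **Run a medium control.** Collect 12-hour conditioned medium from donors rested for 1 hour, donors rested for 24 hours and unstained donors. Filter it, apply it to astrocytes and image at your normal settings. If only the 1-hour sample stains above the unstained one, keep this plan. If the 24-hour sample stains, reduce the dye, wait longer or use a genetic label. If neither does, a shorter wait may be enough.
7. **Image.** Take stacks at 12 hours to find labeled mitochondria within GFP cells, and use the heated chamber to film them in transit.

The medium control is blind to dye moving through direct contacts, so repeat the decisive comparison with donors expressing a mitochondrial fluorescent protein. Calculate your two percentages from the co-cultures made with rested donors, and present them with the movies.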